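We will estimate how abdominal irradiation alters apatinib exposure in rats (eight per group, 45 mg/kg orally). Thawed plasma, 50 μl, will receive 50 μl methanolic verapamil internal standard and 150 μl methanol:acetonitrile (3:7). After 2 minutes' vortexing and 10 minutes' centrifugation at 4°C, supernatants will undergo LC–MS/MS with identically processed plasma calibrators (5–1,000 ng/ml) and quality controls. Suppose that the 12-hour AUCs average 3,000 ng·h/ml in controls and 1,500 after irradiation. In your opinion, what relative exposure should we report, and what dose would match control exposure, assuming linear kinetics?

Our detector counts ions at apatinib's retention time and mass transition, and we divide that signal by verapamil's. So let's ask whether we could see a halving if irradiation had left exposure unchanged.

Irradiation could alter plasma lipids, which survive protein precipitation and can suppress ionisation differently for the two compounds. Calibrators in normal plasma would miss that. However, we would need the ratio to fall by half in irradiated samples across most of the curve. We dilute plasma fivefold into 80% organic solvent, which also releases protein-bound drug, and then separate it chromatographically. A modest bias is plausible, but a twofold one is unlikely. Spiking blank plasma from irradiated rats would confirm this easily. Verapamil's inhibition of drug metabolism and transport is irrelevant because we add it after sampling.

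Could something else contribute signal, or could we clip it? Metabolites generally differ in mass and retention, so even one that fragments back to apatinib in the source must also co-elute to fool us. Our AUCs correspond to average concentrations of 250 and 125 ng/ml, comfortably within range. Any peaks above 1,000 ng/ml need dilution, and saturation would shrink the group difference rather than create it.

Finally, we stop at 12 hours, so delayed absorption could move some exposure outside our window. To erase the difference, the irradiated rats would need an extra 1,500 ng·h/ml in their tail beyond that of controls. That should be conspicuous as high or rising late concentrations, and we have no such indication.

We should report a relative AUC over 0–12 hours of 0.50, meaning 50% lower exposure after irradiation. Under linear kinetics, the matching dose is 45 × 3,000/1,500, or 90 mg/kg orally. That matches the 12-hour AUC in these rats, without telling us whether absorption or clearance changed.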